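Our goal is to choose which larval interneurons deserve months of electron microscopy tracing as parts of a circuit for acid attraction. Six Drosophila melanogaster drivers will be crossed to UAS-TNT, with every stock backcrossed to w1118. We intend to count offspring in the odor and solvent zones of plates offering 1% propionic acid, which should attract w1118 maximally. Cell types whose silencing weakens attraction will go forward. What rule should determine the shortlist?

Screen at 5% propionic acid, and require each candidate to score below both active TNT without a driver and its own driver with inactive TNT. At 1%, controls from these stocks can show reduced attraction despite backcrossing. Irrelevant cells could then look like hits, and we would spend months tracing the wrong circuit. The 5% dose is workable for detecting silencing effects, though it is not established as the optimum.

For each driver, we will run the silenced genotype, both of those controls and driverless inactive TNT together. Each gets about 20 plates of 50 foraging third instars, tested for five minutes at 90–100 hours after egg laying. Preference is the odor count minus the solvent count, divided by their sum. We will compare genotypes by ANOVA with post-hoc tests.

We will also confirm that another driver with active TNT leaves attraction intact, and verify hits with a second tool where possible. Because pathways may differ between doses, the circuit will be described as serving attraction at 5%. Only cell types that pass both comparisons will be traced.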